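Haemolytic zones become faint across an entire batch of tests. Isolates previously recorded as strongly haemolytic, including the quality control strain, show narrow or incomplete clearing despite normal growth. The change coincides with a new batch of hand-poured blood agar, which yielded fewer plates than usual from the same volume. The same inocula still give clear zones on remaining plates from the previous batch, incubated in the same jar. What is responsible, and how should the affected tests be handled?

The new plates were almost certainly poured too deep. Fewer plates from the same volume means thicker agar, so haemolysin has more red cells to clear and zones look narrow or incomplete. Normal zones on the old batch rule out the inocula and incubation.

Withdraw the batch, treat all its haemolysis results as invalid, including negatives, and flag any already reported. Repour on a level surface to about 4 mm, roughly 20 to 25 mL per 90 mm dish, adding 5% blood at 45 to 50°C. Once the control strain passes, repeat the tests and correct the records. Use the remaining old plates for urgent isolates.

Cutting through one plate from each batch will confirm the depth difference. If correctly poured plates still fail, check the blood concentration, blood lot and agar base.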